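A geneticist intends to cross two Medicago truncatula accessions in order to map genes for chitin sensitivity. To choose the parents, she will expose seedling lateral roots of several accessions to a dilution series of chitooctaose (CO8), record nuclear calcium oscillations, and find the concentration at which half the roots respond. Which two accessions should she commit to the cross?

Measure every accession's dose series both with and without acetazolamide before ranking any of them. Pretreat one set of roots for 30 minutes at 1 mM, and keep the drug at 1 mM alongside the CO8. Give the other set 0.1% DMSO, matching solvent, bath volume and root size throughout.

A single untreated series falls short because these roots remove about half the applied CO8 in 10 minutes. Its midpoint is a starting dose, and an accession could look insensitive if it cleared CO8 faster than the others. Acetazolamide slows the loss, although it does not stop it, and makes the calcium response quicker and more sensitive. That gain may come from preserved CO8 or from a direct effect on the root, so the treated midpoint must not be called the true sensitivity.

Tabulate both midpoints for each accession. Where a ranking changes with the drug, follow CO8 in timed bath samples by MALDI-TOF mass spectrometry to see roughly whether loss rates differ. For the cross, prefer two accessions that stay well apart under both conditions.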